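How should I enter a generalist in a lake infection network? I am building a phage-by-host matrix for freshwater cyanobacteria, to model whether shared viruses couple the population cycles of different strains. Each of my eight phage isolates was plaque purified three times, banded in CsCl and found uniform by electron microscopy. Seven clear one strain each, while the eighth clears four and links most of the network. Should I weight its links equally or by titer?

The natural first move is to give each tube one row and weight its links by titer. But that assumes each tube holds one phage. Genomically distinct phages with the same morphology can persist through repeated picking, share a band and reappear together in single plaques. Your generalist might be two narrower phages, in which case the coupling in your model could be spurious under either weighting. Label the rows as stocks until you have done the following.

1. Treat particles from each assayed stock with nuclease, extract the DNA and sequence deeply. Include the seven specialists, since a mixture can also lyse just one strain.
2. Assemble all clean reads de novo and inspect every viral contig. This matters most. Count separate circular assemblies that each encode a terminase, portal and capsid. Compare their coverage, and search unmapped reads for a minor member.
3. Where one genome explains essentially all viral reads, accept one phage within the detection limit and go to step 6.
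4. Where there are several, design primers unique to each, for instance in the large terminase gene. Test lysates from several fresh plaques. Propagate and resequence any with one marker, then repeat its host panel. If the markers never part, report co-occurring phages.
5. Look for integrases, repressors and excisionases, and run the same primers on uninfected host to check for a prophage. Those genes alone do not explain why two phages stay together.
6. Confirm every link by dilution plating or a rise in titer. For mixed stocks, measure which genome increases over the inoculum by specific quantitative PCR, because plaque counts cannot tell you.

Then rebuild the matrix and weight the confirmed links, flagging unresolved stocks.

Evidence on these mixtures is sparse. They can occur, but their frequency and cause are unknown, and exaggerated host range is a reasoned risk. Your assemblies may well show that the generalist is a single phage.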